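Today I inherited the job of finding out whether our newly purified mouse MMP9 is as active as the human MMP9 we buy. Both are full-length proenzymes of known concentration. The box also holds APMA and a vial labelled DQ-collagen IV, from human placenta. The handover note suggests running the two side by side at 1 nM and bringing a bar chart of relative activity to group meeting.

I need a substrate that both enzymes cut, and this vial probably isn't one. At 1 nM, human MMP9 digests human collagen IV, but active mouse MMP9 reportedly stays at the blank. My chart could condemn a good purification.

I'll get porcine DQ-gelatin for the real comparison. After overnight APMA activation at 37°C, I'll read 25 µg/ml gelatin for 30 minutes, with dilutions around 0.25 nM human and 1 nM mouse enzyme. Those are only starting concentrations. The bars will show (sample slope − blank slope) / enzyme concentration, taken where initial rate scales with enzyme.

The collagen claim rests on little evidence and has no stated detection limit, so I'll check it myself. That means 1 nM enzyme, 25 µg/ml collagen, and three hours at 37°C, exciting at 495 nm and reading at 515 nm. I expect only the human trace to climb. If so, and our enzyme cuts gelatin, I'll record a failure of that pairing, which tells me nothing about mouse collagen IV. If ours also leaves gelatin intact, I'll revisit activation and purification.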